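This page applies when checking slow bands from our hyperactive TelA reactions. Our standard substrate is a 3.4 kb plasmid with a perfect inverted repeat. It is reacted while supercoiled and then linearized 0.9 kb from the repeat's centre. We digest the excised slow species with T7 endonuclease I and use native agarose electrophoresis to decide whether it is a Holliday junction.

1. Expect mainly 0.9 and 2.5 kb, because even gentle digestion separates these junctions into individual arms, apparently cutting all four strands.
2. Treat the textbook products (1.8, 3.4 and 5.0 kb) as secondary, since requiring them could exclude real junctions.
3. Include undigested junction and digested linear substrate, because telomere resolution or cutting at the site could mimic the result.
4. Test any asymmetric centre alongside the symmetric one, since it can give either pattern.
5. Try lower nuclease doses, because the evidence is limited and overdigestion remains possible.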